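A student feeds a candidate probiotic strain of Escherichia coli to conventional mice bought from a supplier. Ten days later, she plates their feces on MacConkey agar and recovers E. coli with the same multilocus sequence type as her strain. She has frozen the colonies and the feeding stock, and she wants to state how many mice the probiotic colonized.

Question 1. What can she conclude so far?

She can report carriage of that sequence type, with its origin unconfirmed. MLST reads just seven conserved genes, which distinct strains can share. With S. aureus, purchased mice can carry ST8 residents and yield only those after receiving an ST8 inoculum, making failure resemble success. That evidence is incidental and concerns another species, so she must test whether the same happens with her E. coli.

Question 2. How can she identify her strain?

She should compare random colonies with the stock by whole-genome sequencing or a validated strain-specific PCR. The spa typing used for S. aureus does not apply to E. coli. Testing 14 colonies per mouse gives roughly a 95% chance of finding a strain that makes up a fifth of the population. Only mice with confirmed matches count.

Question 3. What should she do before the next feeding?

She should culture every shipment, save residents, and check that her assay distinguishes them from the probiotic. She should also analyze carrier cages separately and house sham-fed controls apart.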